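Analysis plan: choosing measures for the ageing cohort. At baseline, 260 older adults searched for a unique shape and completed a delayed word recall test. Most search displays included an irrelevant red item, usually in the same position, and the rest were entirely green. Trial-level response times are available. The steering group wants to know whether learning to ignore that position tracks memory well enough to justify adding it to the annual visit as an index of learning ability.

We will first establish whether any link with recall survives adjustment for distractibility. People who are strongly captured by red have more to suppress, so their apparent learning can inherit capture's associations. The all-green trials supply the necessary baseline.

Using mean correct response times, suppression (S) is rare-position minus frequent-position time, and capture (C) is rare-position minus all-green time. Each will use a different half of the rare-position trials to avoid shared noise. With recall as Y, we will report intervals for both rSY and the partial correlation:

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Because noisy capture scores leave some confounding, we will confirm the result in a hierarchical model.

A few extreme people can also make S look dependable. We will therefore report split-half reliability and both correlations with and without bivariate outliers, defined by squared minimum covariance determinant distances above 13.8 on odd versus even scores.

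We will recommend adoption only if the association survives adjustment and exclusion. Near-zero reliability would argue against annual testing while leaving the link with memory unresolved.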